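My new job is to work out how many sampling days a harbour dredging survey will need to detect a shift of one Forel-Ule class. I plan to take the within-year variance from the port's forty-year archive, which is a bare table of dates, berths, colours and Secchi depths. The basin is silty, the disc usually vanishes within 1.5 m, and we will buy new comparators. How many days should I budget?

I would be borrowing scatter from unknown instruments to plan for a different one. When an instrument runs out of range, values that really differ get squeezed onto its last mark, so the data look steadier than the world is.

If harbour water varying from class 12 to 17 was once all written down as 11, those years will contribute almost no variance. Required sample size scales with variance, so I would book too few days and could miss the dredging effect.

There is a real route to this. Classes 1-11 belong to the Forel set and 12-21 to the Ule set, and earlier crews may have owned just the former without noting it. Before any power calculation or outlier trimming, I'll plot class counts by year for Secchi depths of about 2 m or less. If readings of 12 and above are plentiful lately but nearly missing from comparable earlier years, I'll regard those years as probably capped and drop them whole. The variance, and hence the budget, will come only from the period when Ule classes turn up consistently.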